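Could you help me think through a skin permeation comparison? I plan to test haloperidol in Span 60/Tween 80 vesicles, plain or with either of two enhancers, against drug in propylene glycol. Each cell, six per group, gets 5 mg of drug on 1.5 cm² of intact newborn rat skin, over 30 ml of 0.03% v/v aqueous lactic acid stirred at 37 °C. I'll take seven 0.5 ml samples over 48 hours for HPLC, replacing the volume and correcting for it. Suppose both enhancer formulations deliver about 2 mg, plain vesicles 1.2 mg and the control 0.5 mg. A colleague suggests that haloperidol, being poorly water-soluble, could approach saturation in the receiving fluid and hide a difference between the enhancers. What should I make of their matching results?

Saturation depends on what the lactic acid does to the drug. Delivery of 2 mg into 30 ml gives about 67 µg/ml, or 0.18 mM, which would exceed haloperidol's solubility in plain water. However, 0.03% lactic acid is roughly 3.5 to 4 mM, with a pH a little above 3, and converts this base to its much more soluble lactate. The acid is in about twentyfold excess, giving a rough capacity of 1 mg/ml. Material leaching from the skin would have to neutralise most of it to impose a ceiling near 2 mg. That is unlikely with 1.5 cm² of tissue, and a final pH reading would confirm it.

The warm, acidic fluid could also weaken newborn skin over 48 hours, while the surfactants and propylene glycol alter its lipids. Damage severe enough to erase formulation differences should draw all the groups together, yet they span a fourfold range. Donor depletion could compress differences too, since 40% of the dose has crossed, but this is well short of exhaustion, and the earlier samples will show whether the two formulations reached similar totals at different rates.

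The matching results are best read as similar delivery by the two enhancer formulations under these conditions, each about 1.7 times that of plain vesicles and four times that of the control. Receptor saturation is unlikely to be hiding a difference, and the receiving fluid can stay as planned.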